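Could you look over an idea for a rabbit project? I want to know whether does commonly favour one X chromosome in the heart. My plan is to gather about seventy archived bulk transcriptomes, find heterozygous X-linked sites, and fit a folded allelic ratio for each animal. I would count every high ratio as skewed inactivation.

Add an autosomal control before counting. In public data from several mammals, including rats and pigs, occasional samples show unexplained imbalance on autosomes as well as the X. That is reason to check your rabbits, because X-inactivation cannot account for such a pattern.

Pick the two rabbit autosomes most similar in length to the X and put them through your whole pipeline for each doe, with thresholds unchanged. A folded estimate of 0.60 or higher on either is a practical point for exclusion. Count probable skew only among hearts that pass on both.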